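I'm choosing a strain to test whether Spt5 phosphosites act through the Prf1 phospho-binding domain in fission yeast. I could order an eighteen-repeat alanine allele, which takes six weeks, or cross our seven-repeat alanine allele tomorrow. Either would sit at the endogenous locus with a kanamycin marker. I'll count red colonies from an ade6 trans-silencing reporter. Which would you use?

Your options differ in the scaffold carrying the mutation, as well as in delivery time. An altered scaffold can support normal function, and even leave a single mutant's phenotype unchanged, while making cells unable to absorb a further defect.

Seven repeats do this to Spt5. The phosphosite mutant gives a few percent silenced colonies at either length, but adding the Prf1 mutation makes most colonies silent only with the short array. You would infer separate pathways where the native protein supports a shared one.

Order the eighteen-repeat allele. Shortening is a third mutation that can convert epistasis into strong synergy, however reassuring its controls look. Meanwhile, cross the short substituted and unsubstituted arrays to the Prf1 mutant, working towards all eight combinations of length, site and partner. Assess each length separately, and assign the pathway only once you have the eighteen-repeat double mutant's result.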